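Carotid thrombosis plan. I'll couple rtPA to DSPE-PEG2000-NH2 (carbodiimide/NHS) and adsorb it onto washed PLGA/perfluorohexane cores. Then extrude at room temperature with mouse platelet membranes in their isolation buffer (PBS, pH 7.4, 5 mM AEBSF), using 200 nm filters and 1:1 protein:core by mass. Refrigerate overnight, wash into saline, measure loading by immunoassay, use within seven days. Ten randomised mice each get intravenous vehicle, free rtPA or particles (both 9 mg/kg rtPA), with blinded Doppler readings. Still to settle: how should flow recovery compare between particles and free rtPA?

As written, free rtPA should restore flow much better than the particles, which will probably perform close to vehicle.

The cause is the AEBSF in the membrane buffer. It irreversibly inhibits serine proteases, including tPA, by sulfonylating the active-site serine. At 5 mM, exposure during room-temperature extrusion and then overnight should inactivate most of the enzyme. AEBSF does hydrolyse at pH 7.4, but too slowly to count on for protection, and the membrane coat cannot shield rtPA that meets the inhibitor during mixing. Washing into saline removes free inhibitor without reversing the modification. The immunoassay will still count inactive protein, so the two 9 mg/kg doses will match only in mass.

Could coupling or coating also reduce activity? Carbodiimide can modify or crosslink the enzyme, and a membrane may restrict access to plasminogen. Those losses are usually partial and might be offset by clot targeting, but targeting cannot compensate for a blocked active site.

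Before using any mice, wash the membranes thoroughly into inhibitor-free PBS and only then add the rtPA-bearing cores. Compare activity with free rtPA after coupling, after extrusion and at seven days, using a plasminogen-dependent fibrin lysis assay, which will also reveal any obstruction. Match the doses by activity. With active enzyme aboard, the particles could plausibly equal or exceed free rtPA in flow recovery.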